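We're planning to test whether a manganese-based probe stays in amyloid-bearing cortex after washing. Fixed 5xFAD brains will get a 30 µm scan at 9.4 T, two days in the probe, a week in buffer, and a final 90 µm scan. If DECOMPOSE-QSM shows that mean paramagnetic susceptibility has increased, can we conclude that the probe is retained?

Your before and after measurements differ in spatial resolution as well as treatment. Where a sample has features near the voxel size, enlarging the voxel can alter how much signal a model assigns to each source.

Plaques are such features, and their blurring probably underlies a known bias in this preparation. Going from 30 to 90 µm increases the paramagnetic mean by itself, while the diamagnetic magnitude decreases. You can't count on cancellation to make the test conservative. A probe that washed out completely could appear retained.

Make the final scan at 30 µm too, and include buffer-only brains. If 90 µm is unavoidable, crop the baseline k-space to match, with the same field of view, and redo the entire reconstruction using the same physical kernel sizes. Only an increase over that matched baseline, beyond any in the buffer controls, would support retention.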